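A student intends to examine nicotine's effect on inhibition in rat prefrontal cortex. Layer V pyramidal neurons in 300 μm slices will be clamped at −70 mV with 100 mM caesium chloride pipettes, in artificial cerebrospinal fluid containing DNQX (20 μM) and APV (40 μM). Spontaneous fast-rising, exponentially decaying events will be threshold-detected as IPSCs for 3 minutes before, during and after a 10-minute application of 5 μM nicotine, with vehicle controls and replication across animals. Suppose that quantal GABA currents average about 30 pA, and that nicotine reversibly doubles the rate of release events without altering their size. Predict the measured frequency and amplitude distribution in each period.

I'll first check that the events are visible. With 100 mM chloride inside and ordinary saline outside, chloride reverses at roughly −5 to −10 mV, leaving about 60 mV of driving force. GABA currents will be inward, and a 30 pA average sits comfortably above a typical threshold of 8–10 pA.

If I imagine this giving a wrong answer despite clean vehicle controls and washout, I need something that comes and goes with nicotine. My first suspect is event identity, because nicotinic synaptic currents would also be inward and would survive DNQX and APV. To distort a doubling, though, they would have to occur at a rate approaching that of the IPSCs. Fast cholinergic events are sparse in these cells, and sustained nicotine would tend to desensitise their receptors. I find that unlikely, and gabazine at the end of a few recordings would confirm it.

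My second suspect is detection. Nicotine could add a noisy steady current that hides small events, or the higher rate could make events overlap. The noise would have to grow severalfold to hide much of a 30 pA population, which I wouldn't expect. For overlap, if I assume roughly 5–10 events per second and a detector that separates onsets 3–5 ms apart, only a few percent are lost. Neither effect changes the picture.

I therefore predict a stable baseline frequency, close to twice that frequency during nicotine, and a return towards baseline after adequate washout, for example 5, just under 10, and 5 Hz. The amplitudes should form the same right-skewed distribution in all three periods, averaging about 30 pA or slightly more because the smallest events are missed. Cumulative amplitude curves should overlap, while the interval curve shifts reversibly to the left. Vehicle should change neither.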